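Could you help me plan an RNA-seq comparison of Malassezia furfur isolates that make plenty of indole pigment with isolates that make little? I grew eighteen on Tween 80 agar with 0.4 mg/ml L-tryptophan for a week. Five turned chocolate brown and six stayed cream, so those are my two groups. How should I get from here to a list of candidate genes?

Verify the cream group before sequencing. Capable producers can stay pale on Tween 80 agar at that dose, because colour depends on strain, carbon and inorganic sulfur as well as nitrogen. Your gene list could merely reflect responses to that agar.

Regrow all eleven at 30 °C with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan on peptone-free mDixon. Retest pale ones on glucose, salts and lipid medium containing sulfate, allowing ten days. Keep as low producers only those that grow comparably, stay pale on both and show low indoles by LC-MS. Then assign your sequencing groups.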